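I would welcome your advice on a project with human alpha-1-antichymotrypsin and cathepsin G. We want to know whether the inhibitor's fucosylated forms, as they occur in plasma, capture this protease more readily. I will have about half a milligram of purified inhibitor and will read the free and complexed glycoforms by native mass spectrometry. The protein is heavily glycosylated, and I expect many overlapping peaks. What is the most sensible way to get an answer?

Most people would strip the sialic acids with neuraminidase and measure only the simplified sample. For M1V alpha-1-antitrypsin with elastase, that erases a real fucose-related difference in complex signal, despite leaving fucose attached. Your inhibitor does retain fucose effects with chymotrypsin after desialylation, but that doesn't show that digestion is harmless with cathepsin G, so check.

Prepare untreated, digested and enzyme-free incubated aliquots. For digestion, use 1 unit per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C. Exchange everything into 200 mM ammonium acetate and add equal, substoichiometric cathepsin G.

Within each genetic variant, pair glycoforms differing solely by one fucose (146 Da), taking care not to confuse two fucoses with one sialic acid. Divide the monofucosylated complex-to-free intensity ratio by the non-fucosylated one, and repeat independently.

Rely on the digest only if all three agree, with scatter below the smallest effect of interest. If untreated peaks are inseparable, limit your conclusion to desialylated inhibitor. In any other case, let the untreated aliquot answer your plasma question.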